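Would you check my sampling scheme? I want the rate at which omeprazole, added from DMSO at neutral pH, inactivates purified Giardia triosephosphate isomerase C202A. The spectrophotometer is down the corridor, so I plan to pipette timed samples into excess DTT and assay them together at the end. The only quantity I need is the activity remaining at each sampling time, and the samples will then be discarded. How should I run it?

Your DTT only has to stop the reaction, and it does that well. Trouble arises with this enzyme and unacidified omeprazole when someone needs DTT to restore activity or free the cysteines, because it does neither. You want each sample to hold the activity it had when you took it, so the ordinary quench is right, whatever the bond turns out to be.

1. Prepare quench tubes with fresh DTT, enough to leave it in clear excess after mixing. A final 5 mM is suitable for drug at 1 mM.

2. Bring the enzyme to your reaction temperature and divide it between two tubes. Start one with omeprazole and the other with the same volume of DMSO.

3. Sample both immediately and then at intervals, aiming for six to eight points spread across the decline. Mix each sample into its DTT at once. Record that moment as its time, since prompt and consistent mixing matters most for the early points.

4. Keep all the quenched tubes under the same conditions and carry them to the instrument together.

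5. Dilute them equally into your usual assay and measure initial rates, keeping within the range where rate is proportional to enzyme concentration. Subtract the rate of a blank without isomerase.

6. Divide each drug-treated rate by the rate of the DMSO sample taken at the same time. This gives the fraction remaining, f, corrected for any loss caused by incubation alone.

7. Plot ln f against time. If the points fall on a line, the observed inactivation constant k is the negative of the slope, and the half-time is 0.693/k. If they curve, report the time course and read off the time to half activity.

Repeat with independently prepared reactions to estimate the error, and go ahead with the DTT quench as you planned.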